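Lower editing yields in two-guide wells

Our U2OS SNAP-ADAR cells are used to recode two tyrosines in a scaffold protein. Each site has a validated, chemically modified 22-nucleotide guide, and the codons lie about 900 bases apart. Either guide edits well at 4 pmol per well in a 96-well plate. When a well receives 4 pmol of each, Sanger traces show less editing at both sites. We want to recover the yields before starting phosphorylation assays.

Treat this as an ordinary dose problem. The question of guides excluding each other comes up when their binding sites overlap. Even there it is easily overestimated, since short SNAP-ADAR guides appear to edit and move on. These sites are 900 bases apart, so there is no shared footprint to consider. The guides do share the enzyme and the transfection reagent, and routine titration is the right response.

1. **Confirm editor expression and cell health.** Weak expression reduces the amount of guide the cells can use. For inducible cultures, induce 24 hours ahead and maintain induction.
2. **Titrate the pair downward.** Try 4, 2, 1 and 0.5 pmol of each, keeping cell number and volume fixed. Guides attach covalently to the editor, so a few picomoles per well can exhaust it, depending on expression and guide design.
3. **Run each guide alone at those doses.** This shows how far each can be reduced before its own yield suffers.
4. **Pair each with an enzyme-recruiting guide for another transcript.** Match the total dose to that of the working pair. A similar loss with this unrelated partner supports limiting enzyme or delivery.
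5. **Process all RNA identically.** Add complementary DNA to sequester leftover guides, which could otherwise disturb reverse transcription. Calculate G/(A+G) from the Sanger peak heights at each site.
6. **Choose the lowest total dose that edits both sites adequately.** If one site lags, adjust the ratio. If every mixture performs poorly, optimize the amount of transfection reagent or raise editor expression, since more guide will not relieve either limit.
7. **Measure linkage if the assay requires both changes in one protein.** Yields p and q only bound the doubly edited fraction between max(0, p+q−1) and min(p, q). Sequence individual amplicons long enough to span both sites.

Confirm the chosen dose in a fresh transfection before beginning the protein work.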